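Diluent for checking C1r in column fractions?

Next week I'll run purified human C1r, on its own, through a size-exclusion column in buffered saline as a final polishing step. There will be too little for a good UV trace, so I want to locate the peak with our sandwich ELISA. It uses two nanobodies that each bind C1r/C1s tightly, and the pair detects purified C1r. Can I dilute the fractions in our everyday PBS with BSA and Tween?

The everyday diluent is what nearly anyone would reach for, and here it is the right choice.

This pair does have trouble with serum, where it detects C1r only if EDTA is added, despite each nanobody's tight binding to purified C1r/C1s in calcium. The suspected reason is that serum C1r sits with C1q and C1s in the calcium-dependent C1 complex, out of the pair's reach. Your fractions will contain neither serum nor partner proteins, however, and purified C1r is something the pair already detects. You have no reason to add a chelator or spend wells comparing diluents.

Load each fraction in duplicate at two dilutions, so that saturated wells don't flatten the top of the peak. Use column buffer, diluted the same way, as the blank, and save a little of the starting C1r for a standard curve. Then plot the blank-subtracted signal against fraction number and pool the main peak. Make all the dilutions in your PBS with BSA and Tween.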